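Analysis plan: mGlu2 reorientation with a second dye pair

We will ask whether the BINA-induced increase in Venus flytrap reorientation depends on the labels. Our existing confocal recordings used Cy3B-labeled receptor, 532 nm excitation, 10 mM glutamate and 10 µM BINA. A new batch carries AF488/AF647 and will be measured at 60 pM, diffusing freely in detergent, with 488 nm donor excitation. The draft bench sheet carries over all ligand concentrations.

A direct repeat could suggest that the new labels weaken activation when the difference is optical. BINA raises fluorescent background at 488 nm. Dim bursts can disappear, and extra donor-channel counts lower apparent FRET and raise stoichiometry.

We will therefore amend the AF488 samples to 1 µM BINA, retaining 10 mM glutamate. This combination is expected to give full reorientation with recognizable bursts. A tenfold diluted stock will keep the solvent matched.

Because the background has been described only qualitatively on one instrument, we will first record protein-free buffer with and without BINA at working power. Rates must lie well below the roughly 6 kHz threshold implied by our 0.16 ms interphoton limit. For every condition and channel, corrected counts will equal raw counts minus background rate times burst duration. This correction cannot restore missed bursts, so it does not replace the dose reduction.

We will verify saturation by comparing 1 and 10 µM on the Cy3B reorientation sensor. Dye pairs will be compared by state populations, with each dose stated.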